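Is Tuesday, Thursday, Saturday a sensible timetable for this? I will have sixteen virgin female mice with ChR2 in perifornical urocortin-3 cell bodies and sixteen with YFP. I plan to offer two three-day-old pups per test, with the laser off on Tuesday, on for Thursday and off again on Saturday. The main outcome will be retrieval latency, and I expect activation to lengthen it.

The days are fine, but reverse the laser settings to ON, OFF, ON. After an unstimulated first meeting with pups, virgins keep retrieving quickly despite activation of these neurons, probably because they have picked up parenting. Your Thursday could look negative with perfectly good virus and fibres.

Allow no pup contact before Tuesday, including screening, and do tether habituation without pups. Put the pups opposite the nest. On laser days, give both groups 2 seconds of 20 Hz blue light on snout contact, using 20 ms pulses and 5 mW at the tip. Stop five minutes after first contact, or remove the pups instantly after a bite.

Treat failures to retrieve as censored latencies and test the group-by-session interaction, since the overall group effect may be absent. YFP mice should improve through the week, with ChR2 mice slower and retrieving fewer pups on Saturday. That deficit could reflect both current and earlier stimulation, and Thursday won't be a true baseline.

Keep your timetable and make Tuesday a laser day.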